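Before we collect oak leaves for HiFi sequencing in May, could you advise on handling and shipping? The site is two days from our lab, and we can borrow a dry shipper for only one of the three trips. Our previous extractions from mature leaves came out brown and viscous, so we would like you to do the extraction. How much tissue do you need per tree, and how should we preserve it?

Please aim for 5 g of young leaves per tree, flash frozen in 1 g portions, which allows for repeat extractions. The brown, viscous extracts probably reflect oxidised phenolics and polysaccharides, which are usually easier to manage in young tissue.

1. Choose soft, newly expanding leaves without galls or mildew. If possible, cover the shoots for 24 to 48 hours beforehand to reduce starch.
2. Blot them dry, remove large midribs and freeze immediately in labelled foil packets.
3. Use the fully charged dry shipper for your most important trees, ideally at first flush.
4. For the other trips, bury the packets in dry ice in a thick, vented foam box. Allow about 5 kg per day, including the outward journey and two spare days, and transport it outside the passenger compartment.
5. Store at −80°C without thawing, then ship to us on dry ice early in the week, keeping a portion as backup.

If dry ice is unavailable, keep leafy twigs at about 4°C in bags with barely damp paper, and freeze the leaves on arrival. Avoid silica gel and ethanol, which tend to give shorter DNA.

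Please send a trial sample from the earliest leaves, so we can test a sorbitol wash with CTAB, or nuclei isolation, before processing the rest.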